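Any method that depends on binding counts only the sites that it can reach, and proteins that pack together can put their own sites out of reach.

Imagine fishing a partner out of a cell extract with a bait protein. On a sensor chip, the purified partner refuses to bind. It is now a dimer, and the site probably lies between its subunits. Split it with a pulse of acid, and binding appears.

Or take proteins with a lipid anchor, which we recognise because the lipid draws them into a detergent layer. When they aggregate, some stay in the water and look unanchored, probably because the lipid is buried. Unfold them with guanidine, and nearly all move across. Both times, something present is scored as missing.

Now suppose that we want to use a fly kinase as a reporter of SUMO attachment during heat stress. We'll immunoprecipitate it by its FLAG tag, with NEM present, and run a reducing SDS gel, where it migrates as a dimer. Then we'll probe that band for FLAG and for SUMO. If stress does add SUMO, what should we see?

Once again, we're seeking one small site on subunits that are still packed together, and whatever the packing covers goes uncounted. Our dimer corresponds to the aggregate, SUMO to the lipid, and the antibody to the detergent. So we may see strong FLAG, little or no SUMO, and wrongly decide that stress does nothing.

An oligomer that survives SDS can hide SUMO and phosphosites even on a Western, while other antibodies find it perfectly well. So keep some beads as a reference, and give the rest prolonged incubation in reducing 2× SDS loading buffer. There's no universal time, so try 5, 15, 30 and 60 minutes at 95°C. Take the mildest treatment that turns nearly all dimer into monomer, and look for SUMO about 15–20 kDa above the unmodified monomer.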